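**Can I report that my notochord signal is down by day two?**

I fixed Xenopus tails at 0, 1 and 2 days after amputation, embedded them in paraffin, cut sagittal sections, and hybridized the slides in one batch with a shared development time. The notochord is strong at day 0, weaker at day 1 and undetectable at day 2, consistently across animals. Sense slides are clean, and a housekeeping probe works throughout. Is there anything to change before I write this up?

**Best answer**

Processing every time point alike and comparing the color is standard practice, and it can mislead when regenerating tails are stained whole. In that format, reagents pour into a newly severed notochord but struggle to enter once epithelium has grown over the end, which takes less than a day. Steady expression can then look like a decline, and conditions have to be worked out on the healed specimens.

You, however, sectioned before hybridizing. The microtome exposed the inside of the notochord at every time point, so wound closure had no bearing on whether the probe reached it. Your shared protocol is appropriate, and you have no reason to lengthen digestion, washing or development for the older tails. Extra protease could simply damage your sections.

Go ahead with the ordinary reading. Compare sections through the notochord at equivalent distances from the cut, show the sense and housekeeping controls, and state how many animals you examined. Report that the transcript declines and is below your detection limit by day two, keeping the description qualitative.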